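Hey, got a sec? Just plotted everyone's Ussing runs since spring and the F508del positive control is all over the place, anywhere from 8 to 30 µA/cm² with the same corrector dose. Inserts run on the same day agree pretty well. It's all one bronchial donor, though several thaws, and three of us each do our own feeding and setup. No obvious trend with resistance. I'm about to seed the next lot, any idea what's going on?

My bet is culture differences between the three of you, with thaw or passage next. Both can change CFTR current without shifting resistance.

1. Replot by feeder, thaw, passage and days at air-liquid interface. If amiloride and ATP responses vary too, suspect differentiation. If only CFTR varies, check drug stocks and dosing times. Check too that you all use the same bath recipe with phosphate in it, since leaving it out can lower corrected F508del current.

2. Seed this lot from one thaw at one density, with one medium lot and feeding schedule. Record at a fixed age, say 28 days after airlift, using shared single-use drug aliquots.

3. Split the inserts among you for feeding, then swap some for same-day mounting. That separates feeding from setup, and you can adopt the steadiest routine. If everyone agrees, compare thaws next.

Meanwhile, express results relative to each day's positive control, keeping the raw currents too.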